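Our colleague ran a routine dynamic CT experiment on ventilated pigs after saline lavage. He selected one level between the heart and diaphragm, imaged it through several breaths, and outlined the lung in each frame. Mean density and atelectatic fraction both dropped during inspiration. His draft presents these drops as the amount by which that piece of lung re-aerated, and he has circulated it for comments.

The direction of the finding is credible, but its size is probably understated. The frames contain different tissue, because inspiration pushes lung caudally through the plane. One might expect better-aerated lung to arrive and inflate the result. However, only the nearest few millimetres matter, and here pig lung gains about 3 HU per millimetre towards the hila. The arriving tissue is denser, concealing perhaps 5–15 HU of the drop.

With only one slice, he should write: "Density and atelectasis fell during inspiration in a fixed plane, and these falls are probably conservative." He should add that evidence across laboratories is mixed.

To check his own preparation, he should next record three neighbouring slices simultaneously during ventilation, since breath holds permit extra recruitment. After masking large vessels and bronchi, he can fit inspiratory density against cranial position for the slope g. Deformable registration of expiratory to inspiratory volumes gives the caudal shift d. Subtracting g × d from the inspiration-minus-expiration difference estimates the tissue's change. This adjustment is unvalidated, so he should also compare tracked and fixed regions in those volumes.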